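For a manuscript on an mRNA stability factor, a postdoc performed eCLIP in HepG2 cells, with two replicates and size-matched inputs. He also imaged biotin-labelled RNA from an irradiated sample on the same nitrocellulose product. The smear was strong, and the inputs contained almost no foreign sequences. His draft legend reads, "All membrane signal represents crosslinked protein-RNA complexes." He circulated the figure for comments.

The legend claims more than this blot can show. Clean inputs indicate that the membrane contributed little RNA of its own, yet such a product can be worse at letting free sample RNA through. Depending on the manufacturer and product, non-crosslinked RNA often supplies close to a tenth of the signal and sometimes at least a fifth. These estimates have a narrow basis, so the figure needs its own control.

He should repeat the image with equal cell amounts processed with and without UV, run together. Using a single unsaturated exposure, he should quantify the excised size range in each lane, subtract local background and report the crosslinked-to-control ratio. Its inverse approximates the UV-independent fraction.

A ratio under about five would justify trying another membrane, but would not condemn his peaks, because eCLIP enrichment is usually robust to this background. The deciding check would be whether libraries from two products agree in fold-enrichment and peak recovery about as well as his two replicates.

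The legend should say, "Transfer enriches for crosslinked RNA, with a product-dependent remainder of non-crosslinked RNA."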